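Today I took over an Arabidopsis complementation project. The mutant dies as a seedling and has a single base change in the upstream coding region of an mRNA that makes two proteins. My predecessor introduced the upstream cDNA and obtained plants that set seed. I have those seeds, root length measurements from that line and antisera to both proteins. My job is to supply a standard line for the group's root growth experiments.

Setting seed tells me these plants have enough protein to reproduce, but their roots could still be slow. The mutation might reduce both products of the message, and the cDNA replaces only one. A slow standard would make other growth defects look mild.

I will therefore build the line with both coding regions intact in their natural arrangement, under the promoter that already rescued. The evidence behind this precaution comes from one fly allele, so I need to test it in these plants.

I will harvest replicate pools of wild type, mutants and both kinds of rescue before the mutants die. On westerns, I will divide the downstream protein's signal by its loading control, then by the wild-type ratio. A shortfall corrected only by the complete construct means the allele affects both proteins. If the mutant is already near 1, the cDNA line remains a candidate.

Then I will compare roots with matched wild type, counting stunted seedlings too. To check excess dosage, I will compare zero, one and two copies in wild type, with insertion-site controls.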